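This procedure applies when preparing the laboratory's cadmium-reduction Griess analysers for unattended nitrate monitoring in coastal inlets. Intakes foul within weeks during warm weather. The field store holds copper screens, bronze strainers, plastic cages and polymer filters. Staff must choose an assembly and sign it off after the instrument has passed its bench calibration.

1. Choose plastic parts and renew filters regularly. Copper and bronze can depress results severely, sometimes by well over half, probably because Cu(I) destroys the dye's diazonium precursor.
2. Before approving any copper-bearing alternative, run it beside plastic in fresh site water, covering tidal salinities and actual standing times. Clean standards lack the thiols thought to stabilise Cu(I), so passing them proves little.
3. Compute 100 × (alternative/plastic − 1). Refuse approval for percentage losses beyond replicate variation, because salinity-dependent errors allow no fixed correction.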